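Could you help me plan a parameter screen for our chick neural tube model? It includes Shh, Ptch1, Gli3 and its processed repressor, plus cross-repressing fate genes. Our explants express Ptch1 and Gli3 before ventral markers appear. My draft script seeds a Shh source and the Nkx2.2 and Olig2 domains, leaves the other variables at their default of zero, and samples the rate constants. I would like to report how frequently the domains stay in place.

A quick run could make your network look more fragile than it is. While Gli3 repressor builds up from nothing, ventral genes can turn on out of place and lock themselves in.

For each parameter set, isolate the Ptch1 and Gli3 transcripts and proteins, including the repressor, without Shh. Solve for zero derivatives with a root finder. Start cells at those levels wherever your data show that background, then seed the domains. This only approximates the tissue, and the gain here is unknown, so report your original start alongside it on the same draws.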